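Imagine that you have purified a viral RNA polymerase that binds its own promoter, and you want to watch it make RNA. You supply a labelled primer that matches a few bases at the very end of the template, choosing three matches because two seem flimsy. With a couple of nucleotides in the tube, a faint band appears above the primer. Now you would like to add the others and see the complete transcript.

You may get nothing. If the protein fixes base two in the incoming nucleotide site and hides base three, your primer fits poorly. Supply the nucleotide matching base two, and it probably crowds the primer out, even without making detectable RNA itself. So let the template's position choose your overlap: end the primer opposite the base in that site. The evidence is narrow, and enzymes differ, so test without that nucleotide, with it, and with all four. If the band disappears instead of climbing, shorten the overlap.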